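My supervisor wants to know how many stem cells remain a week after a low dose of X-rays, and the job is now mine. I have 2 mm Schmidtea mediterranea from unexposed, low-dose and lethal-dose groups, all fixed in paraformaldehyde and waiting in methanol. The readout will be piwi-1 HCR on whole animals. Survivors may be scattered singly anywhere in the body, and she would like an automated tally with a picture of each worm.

Done quickly, this would overstate cell loss: buried survivors would be too faint to register, while surface cells made the maximum projection look convincing.

What will make a lone deep cell stand out? My instinct is proteinase K, but that lets reagents in without making cells much brighter. DEEP-Clear S1 does both, and combining them is no better. My order is therefore rehydration, formamide/peroxide bleaching, S1 at 37°C for 30 minutes, and a rinse in SSCT before hybridization.

The other big gain costs nothing. Moving the four half-hour probe washes from 37°C to the bench gives about three times the fluorescence. With rare cells, though, I worry about false positives from gentler washing. My lethal-dose worms supply the biological negative, and I will also stain a few without probes.

For mounting, 80% glycerol will do. I must not borrow Scale S4, which wipes out HCR signal.

The advice traces to a single lab, so I will step through the deepest slices at unchanged settings and see whether my tally matches the computer's.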